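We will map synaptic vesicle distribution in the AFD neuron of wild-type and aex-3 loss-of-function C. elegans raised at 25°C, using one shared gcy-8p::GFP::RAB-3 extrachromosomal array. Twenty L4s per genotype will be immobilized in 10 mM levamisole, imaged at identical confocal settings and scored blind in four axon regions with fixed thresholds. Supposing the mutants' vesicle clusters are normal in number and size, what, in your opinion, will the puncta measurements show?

Let's start with why GFP::RAB-3 works as a vesicle marker. It was established in neurons with an intact Rab cycle. RAB-3 has no transmembrane segment: it attaches through lipid anchors, and it stays on vesicles when loaded with GTP, while the GDP-bound form can be extracted into the cytosol by GDI. So whenever we read its puncta as vesicles, we assume normal nucleotide exchange.

Do our mutants have that? AEX-3 is the guanine nucleotide exchange factor for RAB-3, so we have removed the very activity that keeps the marker on vesicles. Could the effect be too small to matter? We would need most of the marker to stay bound, and that is unlikely with its main exchange factor gone. RAB-3 is known to be depleted from synapses and to accumulate in cell bodies in aex-3 mutants. Overexpression might leave some punctate signal, but it won't restore loading. Our fixed thresholds then turn dimming into apparent structural change, because weak puncta drop out and the survivors measure smaller.

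We might also worry about mosaic expression from the array. Sharing one array makes that mostly animal-to-animal scatter, probably small beside the loss of marker targeting.

So even with normal vesicle clusters, we should expect fewer, dimmer and apparently smaller puncta in the mutants across the synapse-bearing axon regions, with more diffuse fluorescence and a brighter cell body. It will look like a vesicle transport or clustering defect, but it will reflect mislocalized RAB-3. To map the vesicles themselves, we should express an integral vesicle protein in AFD, such as SNB-1::GFP or tagged SNG-1, ideally alongside RAB-3 in a second colour. Under our supposition, that marker should give wild-type puncta while RAB-3 disperses.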